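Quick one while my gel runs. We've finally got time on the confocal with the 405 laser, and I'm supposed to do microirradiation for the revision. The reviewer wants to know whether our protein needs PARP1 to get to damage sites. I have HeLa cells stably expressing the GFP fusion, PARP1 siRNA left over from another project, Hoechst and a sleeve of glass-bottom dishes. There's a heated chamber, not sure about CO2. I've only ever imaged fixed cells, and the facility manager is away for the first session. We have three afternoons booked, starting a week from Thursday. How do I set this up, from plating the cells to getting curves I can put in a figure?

I'd sensitize with Hoechst and compare control siRNA with PARP1 siRNA. Add a PARP inhibitor if you can (1 to 10 µM olaparib for an hour), since residual PARP1 can support recruitment, though olaparib also inhibits PARP2.

1. Before the manager leaves, ask for a walkthrough of the FRAP module. Use the first afternoon to optimize on untreated cells and the others for independent transfections, ideally booking a fourth for a third replicate.
2. Transfect 20 nM siRNA 72 hours ahead. The day before imaging, replate about 200,000 cells per 35 mm dish, keeping some for a PARP1 blot.
3. Preheat the chamber to 37°C for at least an hour to limit drift.
4. Add Hoechst 33342 at 2 to 10 µg/mL for 10 minutes, wash, and switch to phenol red-free medium with serum and 25 mM HEPES, which covers you without CO2.
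5. Use a 63x objective, low 488 power and 512 by 512 pixels. Find moderate expressers by GFP only, since viewing Hoechst causes damage, and leave detector headroom for accumulation.
6. Draw a thin stripe avoiding nucleoli. Try full 405 power with 1, 5, 10 and 20 iterations, then fix the lowest dose that recruits reliably. If nothing appears, stain for γH2AX to check that you made damage.
7. Record five baseline frames, then every 2 to 5 seconds for five minutes, longer if recruitment is slow. An initial dark stripe is just bleaching. Aim for 10 to 15 cells per condition per session, several per field.
8. In Fiji, subtract background, divide stripe intensity by whole nucleus intensity, and normalize to baseline. Plot the mean against time, showing variation between experiments.

Loss with both treatments supports PARP1 dependence. Loss with olaparib alone suggests residual PARP1 or PARP2. If recruitment is unchanged, stain stripes for PARP1 and PAR at early and late times, since a knockdown that looks good by blot may still leave enough to supply them. Claim independence only if recruitment stays normal under a treatment that abolishes PAR at stripes throughout.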